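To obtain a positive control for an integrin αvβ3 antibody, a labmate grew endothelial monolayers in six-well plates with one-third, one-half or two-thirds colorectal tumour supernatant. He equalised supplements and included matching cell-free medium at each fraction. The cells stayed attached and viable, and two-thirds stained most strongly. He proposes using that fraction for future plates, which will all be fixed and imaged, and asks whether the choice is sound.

Taking the dose with the strongest marker signal is the standard approach, and it goes wrong when that dose is then fed to self-assembled vessels that must carry flow. In a fibrin chip, half or more tumour supernatant drives continued sprouting and widening, so expression improves while perfusion deteriorates. There, one would begin near a third and let dextran passage decide.

These cells, however, are monolayers destined for fixation. They have no lumens to keep connected and no gel to detach. Strong, specific staining of healthy cells is the whole purpose, and he has assessed it in the format he will actually use. His matched medium controls also account for carried-over serum and base medium.

He should go ahead with two-thirds. He can keep exposure time, supplement levels and microscope settings constant, include his usual negative staining control, and confirm attachment and signal whenever he makes a new batch of supernatant. Nothing here calls for a lower dose or a perfusion pilot.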